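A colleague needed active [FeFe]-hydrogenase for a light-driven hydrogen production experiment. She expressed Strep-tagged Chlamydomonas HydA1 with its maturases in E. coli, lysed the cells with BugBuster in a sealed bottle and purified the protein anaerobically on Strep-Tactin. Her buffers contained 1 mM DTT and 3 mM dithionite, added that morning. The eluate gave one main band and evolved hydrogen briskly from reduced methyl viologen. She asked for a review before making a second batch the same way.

Detergent lysis deserves scrutiny when the target is a multisubunit [FeFe]-hydrogenase, particularly one that purifies well but hardly turns over. Such a complex can lose nearly all its activity during extraction, and the default then is sonication under argon in nitrogen-saturated buffer with DTT and, if it carries flavin, FMN.

Her enzyme, however, is HydA1. It has a single subunit, carries no flavin and is known to stay highly active after BugBuster lysis. Her own assay agrees. She should make the second batch as planned.

1. Prepare anaerobic buffers with 1 mM DTT and 3 mM dithionite on the day. HydA1 reportedly loses activity faster without fresh dithionite even when oxygen is excluded, although how much faster is unclear.
2. Resuspend the pellet in deoxygenated BugBuster with the same additives, seal the bottle and mix for the same time as before. Keeping these conditions constant makes the batches comparable.
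3. Clarify in sealed tubes, for example at 20,000 × g for 20 minutes at 4 °C, and set aside a little extract.
4. Load the rest promptly onto Strep-Tactin, then wash and elute anaerobically with her usual buffers. Check purity on a gel.
5. Measure protein and hydrogen evolution from reduced methyl viologen in both extract and eluate, including a vial without enzyme. Divide each blank-corrected rate by the milligrams of protein added.
6. If she also wants an uptake rate, follow benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer. A nitrogen-saturated control is needed because carried-over dithionite also reduces the dye.

These assays establish that the catalyst works with dyes, while coupling to her light-driven system will have to be shown in that experiment. Her extraction needs no change, and there is no reason to spend a pellet comparing lysis methods.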